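A sham suture is meant to reproduce glaucoma surgery in a rat without raising eye pressure. Yet I read that a loop lying flat can raise it weeks later, probably by tightening, and cost retinal cells. The real operation then looks less damaging. My general note is that a control can acquire the condition under study.

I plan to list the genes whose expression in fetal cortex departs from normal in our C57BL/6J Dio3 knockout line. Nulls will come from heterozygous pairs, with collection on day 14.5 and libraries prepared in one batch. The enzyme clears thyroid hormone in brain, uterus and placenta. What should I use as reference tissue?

Littermates are handy, but they develop in surroundings that the mutation can change, and any change common to both groups cancels. They would be my flat sutures, although here I have nothing to loosen.

Wild types from Dio3 intercrosses can themselves be delayed or malformed, perhaps from altered hormone exposure. I don't know that their cortical transcripts shift, but any that shift along with the nulls' would drop off my list.

I'll run concurrent wild-type × wild-type matings from our colony, matched for age and parity, and sequence the two wild-type groups separately. Null against littermate will give the fetal genotype effect, and littermate against offspring of wild-type parents the shared effect, with dams as replicates. I'll build the list from their sum.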